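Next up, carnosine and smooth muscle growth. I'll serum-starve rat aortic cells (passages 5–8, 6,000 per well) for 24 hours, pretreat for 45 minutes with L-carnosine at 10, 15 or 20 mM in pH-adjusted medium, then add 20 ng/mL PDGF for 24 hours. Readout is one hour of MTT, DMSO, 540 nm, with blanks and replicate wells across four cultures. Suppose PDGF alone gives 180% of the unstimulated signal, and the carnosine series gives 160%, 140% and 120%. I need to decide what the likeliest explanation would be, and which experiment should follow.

I'm using MTT as a stand-in for cell number, which assumes that the cells stay attached, remain within the assay's linear range and each reduce about the same amount of dye. Adherent smooth muscle cells at 6,000 per well with a one-hour incubation should meet the first two conditions. The third is less exact, because PDGF increases cell size and metabolism as well as division, and carnosine can restrain glycolysis. To explain the whole drop from 180% to 120%, though, carnosine would have to cut reduction per cell by a third while leaving division untouched. Some metabolic contribution is plausible, but a restriction that large would probably slow growth too.

I also wonder whether 20 mM simply kills cells. Staying above the unstimulated signal doesn't exclude this, since losing a third of the stimulated cells would give the same number. But carnosine occurs at around this concentration in skeletal muscle and is generally well tolerated by untransformed cells. The pH is adjusted, and an extra 20 mOsm or so raises osmolarity by only about 7%. Death on that scale seems unlikely, and should be obvious as rounding and detachment under the microscope.

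My likeliest explanation is therefore dose-dependent inhibition of PDGF-driven proliferation, with carnosine removing about 25%, 50% and 75% of the induced signal, probably by slowing passage from G1 into S phase. Next I would repeat the treatment and measure EdU incorporation with DNA content at about 24 hours, alongside direct counts with a viability dye at 24 and 48 hours, including carnosine without PDGF. I expect fewer cells in S phase, more in G0/G1 and a smaller rise in cell number, with viability preserved. That would justify moving on to cyclins, p21, p27 and PDGF receptor signalling.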